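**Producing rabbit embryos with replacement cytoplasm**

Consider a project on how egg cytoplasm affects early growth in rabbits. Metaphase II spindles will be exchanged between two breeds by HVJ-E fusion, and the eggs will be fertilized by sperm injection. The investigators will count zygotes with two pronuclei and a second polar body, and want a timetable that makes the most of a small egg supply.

Most people would reconstruct the eggs, let them recover, and then inject. In mice, that sequence can let meiosis resume without sperm, and can yield fewer normal zygotes than injecting first. Findings vary among laboratories and are not established for rabbits, so test the order.

Across several collections, assign eggs of equal age to transfer first, injection first or injection alone. Record survival, then normal fertilization among survivors. If transfer first lags, the first remedy to try is injecting intact recipients and replacing their spindles at once. Adopt it if it repeatedly does better.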